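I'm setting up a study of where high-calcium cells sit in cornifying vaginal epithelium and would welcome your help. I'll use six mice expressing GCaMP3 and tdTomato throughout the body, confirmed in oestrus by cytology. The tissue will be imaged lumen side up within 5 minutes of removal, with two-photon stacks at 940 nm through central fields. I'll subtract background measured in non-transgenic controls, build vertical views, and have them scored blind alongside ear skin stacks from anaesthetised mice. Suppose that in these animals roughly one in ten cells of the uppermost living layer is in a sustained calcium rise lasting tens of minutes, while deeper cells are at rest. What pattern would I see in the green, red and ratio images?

My first question is whether excision could rewrite the pattern. Cutting ruptures cells and releases ATP, which triggers calcium waves, but these are mostly brief and strongest near the wound, and you are imaging central fields. Loss of blood supply eventually raises calcium too. To mislead you, though, it would have to switch on a sizeable fraction of cells, or extinguish rises lasting tens of minutes, almost immediately. That seems unlikely in a thin, glycolytically capable epithelium imaged within five minutes. Most cells that were high at removal should still be high, and injury would tend to give contiguous patches crossing layers.

I also wonder whether the cornified material could confuse the picture. Keratin autofluoresces, but your non-transgenic controls estimate that contribution, and optical sectioning should separate the surface from the living cells below. Dead squames can lose or quench GCaMP differently from tdTomato, so I wouldn't interpret their ratio as calcium or require it to match the ear's. Within the living layers, 940 nm excites both proteins adequately, and differences in their attenuation with depth should produce a gentle gradient, which cannot mimic a severalfold contrast between neighbours.

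So I expect the green images to show scattered bright, flattened cells, roughly one in ten of the uppermost living layer, among dim neighbours and above dim deeper layers. In vertical views they will form a sparse, interrupted row just beneath the cornified layer, following any folds. The red images should show the living epithelium fairly evenly, with no matching brightening of those cells. The green-to-red ratio should pick out the same scattered cells against low values in the remaining living tissue, showing that their brightness is not simply extra reporter. They should generally stay bright throughout a stack, in a position corresponding to the top of the granular layer in ear skin.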